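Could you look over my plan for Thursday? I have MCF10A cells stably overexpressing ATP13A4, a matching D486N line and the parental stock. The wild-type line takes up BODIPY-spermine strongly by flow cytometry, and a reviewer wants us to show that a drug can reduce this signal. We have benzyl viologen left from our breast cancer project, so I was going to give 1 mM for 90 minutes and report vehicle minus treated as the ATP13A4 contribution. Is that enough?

Make methylglyoxal bis(guanylhydrazone), or MGBG, your main blocker. It is a spermidine analog that competes for uptake. Benzyl viologen can inhibit native uptake in breast cancer cells yet leave uptake in ATP13A4 overexpressers unchanged, so your subtraction could assign almost nothing to a very active transporter.

1. Plate all three lines for vehicle, MGBG and a benzyl viologen pilot. Use heat-inactivated serum without aminoguanidine.
2. Pretreat the MGBG wells at 10 µM for 30 minutes.
3. Add 1 µM BODIPY-spermine for two hours, wash, and record background-subtracted mean fluorescence.
4. Check viability, because overexpression sensitizes cells to MGBG.
5. Calculate the fraction blocked as 1 − (wild-type treated − D486N treated)/(wild-type vehicle − D486N vehicle).

Expect the wild-type signal to fall, perhaps only partly, while the other two lines barely move. Report wild-type vehicle minus D486N vehicle as the ATP13A4 contribution. Tell the reviewer that this genetic comparison supplies the specificity, since MGBG is not selective for ATP13A4 and also inhibits polyamine synthesis.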